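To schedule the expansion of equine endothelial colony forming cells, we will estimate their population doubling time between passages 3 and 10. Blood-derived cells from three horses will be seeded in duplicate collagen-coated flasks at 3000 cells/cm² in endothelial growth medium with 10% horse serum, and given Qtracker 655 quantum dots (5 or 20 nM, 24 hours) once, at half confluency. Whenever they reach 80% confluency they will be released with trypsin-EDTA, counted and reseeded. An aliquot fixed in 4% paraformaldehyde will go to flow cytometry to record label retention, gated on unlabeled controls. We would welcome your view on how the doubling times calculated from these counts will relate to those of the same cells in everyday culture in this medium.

A cell in this experiment spends one day taking quantum dots into endocytic vesicles while attached and fed in its usual medium. The concern is that this cargo could release cadmium or cause oxidative stress, slowing division. However, the cores are enclosed in a shell and coating, and 5 to 20 nM is around the ordinary working range for live-cell tracking. To distort the schedule, any injury would have to persist over several passages, yet the cell is loaded only once and shares its dots between its daughters. Growing from 3000 cells/cm² to 80% confluency takes roughly three to four doublings, so the burden falls about tenfold per passage. Even a brief initial slowdown would barely move the overall estimate.

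Thereafter the cell experiences trypsin, a few minutes in suspension, reattachment to collagen and a short lag before dividing. That lag lengthens the calculated doubling time, but everyday passaging imposes it too. The cell is counted before contact inhibition dominates, and only a separate aliquot meets the fixative.

The calculated doubling times should therefore closely match those of unlabeled cells in routine culture, at either dose, and are suitable for scheduling. They are best kept by horse and passage, since any slowing towards passage 10 would most likely reflect ordinary replicative ageing.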